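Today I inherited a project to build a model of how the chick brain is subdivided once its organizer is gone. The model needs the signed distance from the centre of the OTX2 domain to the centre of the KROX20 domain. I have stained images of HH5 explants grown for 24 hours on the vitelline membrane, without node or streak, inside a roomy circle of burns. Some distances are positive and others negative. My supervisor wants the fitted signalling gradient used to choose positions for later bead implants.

The fit assumes that a domain's position tells me where its cells were patterned. I cannot assume that here. Taking out the midline left two neural plate halves with a gap between them, and nothing held it shut. Such halves tend to fold separately, collide and extend backwards into the gap, often dragging OTX2 behind KROX20. I could end up fitting a reversed gradient to a mechanical accident, then putting beads in the wrong places. Dropping the minus signs would not help, because folding distorts the lengths too.

I need new explants before I need a model.

1. In filter-paper culture, I will cut just in front of the node and any axial mesendoderm, along each side of the streak past the prospective neural plate, and diagonally back and out through the area opaca.
2. I will discard the excised piece and remove yolk and saline from the tissue and surrounding membrane.
3. Most importantly, I will close the gap with an eyelash knife and then fence the whole explant closely with small membrane burns, using a soldering iron at about 250°C. This limits spreading while the midline heals.
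4. I will verify contact, mark the original axis and incubate for about 24 hours.
5. I will stain for OTX2, KROX20 and CHORDIN, keeping CHORDIN-positive explants out of the node-free fit. At this stage, perhaps a third may lack KROX20, and I will report those without assigning a distance.

Alongside them I want stage-matched explants with a node and tightly confined intact embryos. The remedy is backed only by example movies and stains, so I will pilot the burn spacing and film a few cultures to see that they stay closed.

Only healed explants will supply distances. Even they lack ventral markers without axial mesendoderm, so the model should claim no more than coarse head-to-tail patterning after excision.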